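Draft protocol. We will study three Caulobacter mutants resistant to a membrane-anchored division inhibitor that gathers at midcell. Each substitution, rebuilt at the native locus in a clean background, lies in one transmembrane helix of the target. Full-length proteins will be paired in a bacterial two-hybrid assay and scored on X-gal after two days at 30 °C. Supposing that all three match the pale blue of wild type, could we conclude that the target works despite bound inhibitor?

Comments. Unrelated suppressors are an unlikely explanation for resistance, since the alleles are rebuilt in a clean background. My concern is that association in a reporter host is standing in for arrival at a particular place in the native cell. A faint reporter signal can look the same after that arrival has failed. Nobody knows why, although overexpression or additional contacts might contribute.

Here, matching blues could understate a binding defect, and you would credit the target with tolerating an inhibitor that it never recruits. This can happen with one Bacillus pair. In Caulobacter it is only a suspicion, and activating mutations are a real alternative.

Unchanged full-length colour therefore cannot establish that these helix mutants still recruit the inhibitor. Add the following before interpreting it.

1. Image fluorescent inhibitor with an independent division marker in each strain, and score the fraction of rings containing inhibitor. Check that the fusion is intact and similarly abundant.
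2. Look for a stable inhibitor segment that reaches midcell alone, whether or not it blocks division.
3. If one exists, repeat the two-hybrid assay with it, keeping the full-length inhibitor alongside.
4. Measure cell length without inhibitor. Empty rings, weaker segment binding and normal length support impaired recruitment. If recruitment persists or cells are short, investigate activation or tolerance.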